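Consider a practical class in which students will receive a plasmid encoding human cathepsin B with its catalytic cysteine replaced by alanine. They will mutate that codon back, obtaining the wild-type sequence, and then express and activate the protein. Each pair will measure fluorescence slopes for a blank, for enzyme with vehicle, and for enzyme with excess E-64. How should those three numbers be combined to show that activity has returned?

The usual calculation equates enzyme activity with the signal that E-64 removes, which undercounts any enzyme that partly resists the inhibitor. We can see whether that matters here by writing out the contributions.

Let b be the blank slope, a the cathepsin's contribution, c any E-64-insensitive contamination, and f the fraction of cathepsin activity surviving inhibition. With equal preincubation times, the vehicle slope is V = b + c + a, and the inhibited slope is I = b + c + fa. Therefore V − I = (1 − f)a.

For cysteine-restored TrCB1.6, derived from a naturally inactive paralog, f is about one third at 100 µM E-64, so rescue must be judged against the matched inactive parent. The students, however, are recreating wild-type human cathepsin B, which excess E-64 fully inhibits. Thus f is effectively zero, giving a = V − I and c = I − b.

Use the ordinary subtraction, and conclude that activity has returned when V clearly exceeds the blank and I falls to about the blank.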